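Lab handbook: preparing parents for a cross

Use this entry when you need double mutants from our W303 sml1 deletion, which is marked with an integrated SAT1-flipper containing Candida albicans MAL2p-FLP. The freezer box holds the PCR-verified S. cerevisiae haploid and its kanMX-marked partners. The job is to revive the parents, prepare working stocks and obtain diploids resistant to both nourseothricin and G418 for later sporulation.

1. Revive the flipper parent at 28–30 °C on YPD agar with 10 or 75 µg/mL nourseothricin. Include an unmarked control to show that selection works.
2. Expand it as patches on that agar, because selective broth supports it poorly and can leave too few cells for mating. How poorly has not been reported.
3. Avoid drug-free overnights, since leaky FLP can remove the marker needed to select diploids.
4. Mate and freeze cells directly from fresh patches to limit unselected growth.
5. Select and maintain diploids on plates too, because they inherit the cassette.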